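A clean, normal sequence of the gene parC can come from a cattle mycoplasma that responds poorly to fluoroquinolone antibiotics. How? The bacterium often has a second, divergent version of the gene, and the telltale mutation may sit only there. Primers made for the reference version never copy it.

Now take papillomavirus. Its circular genome breaks when it joins a human chromosome, and you can detect that by the drop in a PCR signal. But a short target responds only to disruptions within its own span. Viruses broken elsewhere are scored as unintegrated. In both cases, a test for one variety has been trusted to find them all.

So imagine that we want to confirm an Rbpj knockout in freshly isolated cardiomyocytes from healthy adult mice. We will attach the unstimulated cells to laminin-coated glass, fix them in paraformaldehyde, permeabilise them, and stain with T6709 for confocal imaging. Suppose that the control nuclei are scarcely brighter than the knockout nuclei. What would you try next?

Our antibody is as narrow a window as those primers, and it too could miss a whole variety of its target. These cells come from tissue with little Notch signalling. If unactivated RBPJ is invisible, we lose the contrast between genotypes and might abandon a perfectly good mouse line. With PCR we would add reactions to cover the gaps, whereas here one broader antibody should suffice.

In heart sections, T6709 seems to reflect Notch activation, and it can show almost nothing at rest even though RBPJ is present. Labs have had differing results, and isolated cells might behave differently again, so test the suspicion before turning up the laser. Stain sister coverslips with T6709 and with Cell Signaling's rabbit D10A4, which detects total RBPJ. Borrow the tissue starting point for D10A4, 1:300 overnight at 4°C, and titrate. If control nuclei appear and knockout nuclei stay dark, score the deletion with D10A4.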